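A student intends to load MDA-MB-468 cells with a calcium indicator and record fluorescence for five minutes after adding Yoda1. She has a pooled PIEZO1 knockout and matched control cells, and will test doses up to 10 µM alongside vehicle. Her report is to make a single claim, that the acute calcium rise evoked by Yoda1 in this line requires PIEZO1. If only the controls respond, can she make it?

She can. A calcium assay falls short when it is used to vouch for something further downstream. In this same line, pooled knockout removes the immediate calcium signal although Yoda1's later changes in vimentin and E-cadherin protein are reversed only in part. Slow effects in other cells often disappear with the channel, and outcomes are not uniform across laboratories, which is why each claimed endpoint is checked in the cells at hand.

Here the claimed endpoint is calcium itself, over the very minutes being recorded. The ordinary comparison therefore tests the claim directly.

She should load and read both populations side by side, giving each the same Yoda1 doses and matched vehicle. For each population, she then expresses the response relative to vehicle and compares knockout with control. A rise that is present in controls and absent from the pool has been eliminated by PIEZO1 loss. Neither multi-day immunoblots nor weeks of cloning are needed to support that statement. Given those traces, she should report that the acute rise requires PIEZO1 across the doses tested.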